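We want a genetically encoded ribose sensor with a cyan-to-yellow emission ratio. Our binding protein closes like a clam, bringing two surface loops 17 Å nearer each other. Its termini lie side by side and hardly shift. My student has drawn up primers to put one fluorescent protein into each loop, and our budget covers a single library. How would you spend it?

Fuse the fluorescent proteins to the termini and screen circular permutants there. Two bulky loop insertions may spoil folding or closure. Adjacent termini can still respond, probably because binding reorients the fluorophores: in E = 1/[1 + (r/R0)^6], R0^6 is proportional to the orientation factor κ².

1. Build donor–linker–intact binding protein–linker–acceptor with exchangeable cassettes.
2. Cross every native and permuted donor with every such acceptor. Five of each gives 25 pairs. Do not preselect, because good pairings are hard to predict.
3. Record full spectra at low and high ribose. Keep clones whose two peaks reproducibly move in opposite directions, whether FRET rises or falls.
4. Vary each linker independently over three, five and seven residues.
5. Confirm reversible transfer by donor lifetime, using E = 1 − τ(sensor)/τ(donor alone).
6. Titrate ribose, competing sugars and mixtures, since fusion can alter selectivity, then recalibrate in the destination compartment.

The evidence favouring termini is narrow, so let the spectra decide. If nothing responds, try exposed loops away from the pocket.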